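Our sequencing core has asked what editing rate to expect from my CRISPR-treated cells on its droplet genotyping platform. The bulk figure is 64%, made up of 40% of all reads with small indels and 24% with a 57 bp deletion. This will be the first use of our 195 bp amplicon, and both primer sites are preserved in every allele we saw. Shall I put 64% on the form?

Put down 40%, counting just your small indels, and size the run accordingly. Droplet genotyping with short amplicons can overlook many deletions exceeding about 40 bp, so preserved primer sites are no assurance. Your deletion leaves a 138 bp product that may yield too few reads in each cell to register. Tell the core that bulk editing remains 64%. Since this effect is not well characterized, sequence a small shared sample by both methods, and raise your forecast only if the 57 bp deletion appears near its bulk frequency.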